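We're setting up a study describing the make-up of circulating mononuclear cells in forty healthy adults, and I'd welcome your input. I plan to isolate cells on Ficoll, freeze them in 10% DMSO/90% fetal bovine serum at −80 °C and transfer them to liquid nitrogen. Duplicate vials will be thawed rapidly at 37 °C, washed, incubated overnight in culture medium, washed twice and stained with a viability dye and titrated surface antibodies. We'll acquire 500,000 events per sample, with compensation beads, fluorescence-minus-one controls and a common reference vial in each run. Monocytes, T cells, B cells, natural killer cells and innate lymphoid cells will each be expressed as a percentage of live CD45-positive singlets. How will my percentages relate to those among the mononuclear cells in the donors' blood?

Let's ask what the cytometer counts: dye-excluding, antibody-labelled cells that reach the tube in suspension. A cell left in the culture vessel looks exactly like one the donor never had.

Freezing and thawing cause some unequal loss, although the major populations usually survive reasonably well. The overnight incubation matters more, because monocytes stick to plastic and some die, while most lymphocytes remain easy to collect. We have no detachment step. As a rough illustration, if we start with 20 monocytes and 80 lymphocytes and lose half the monocytes, a plausible loss, we report 11% monocytes instead of 20%. T cells originally at 55% rise to 61%. Culture can also alter CD14 and CD16, moving surviving cells across our gates.

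What would we see if the original proportions had not been preserved? We could still have excellent viability, matching duplicates and 500,000 events. Compensation and fluorescence-minus-one controls cannot reveal missing cells, and the reference vial would suffer the same loss in every run.

We should therefore expect monocytes to be underestimated and lymphocytes collectively overestimated, by amounts that vary between donors. Ratios among lymphocytes should hold better, although natural killer cell losses may offset their inflation. To describe circulating composition, we should stain promptly after thawing and washing, and compare several donors with fresh whole blood gated on mononuclear cells. If resting is essential, low-attachment vessels and cold EDTA harvesting will help, but our percentages will still describe the cells recovered after culture.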